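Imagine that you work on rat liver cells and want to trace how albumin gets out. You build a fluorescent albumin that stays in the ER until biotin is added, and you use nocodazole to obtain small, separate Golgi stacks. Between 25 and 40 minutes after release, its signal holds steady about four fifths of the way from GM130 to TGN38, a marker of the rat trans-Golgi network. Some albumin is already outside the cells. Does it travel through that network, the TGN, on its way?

Most people would first measure more stacks, get a smaller error bar and announce that albumin never reaches the TGN. But consider what they are measuring. The centre of mass is Σfᵢxᵢ, where f is the fraction of cargo at position x. One fifth at the entrance, zero, and four fifths in the TGN, one, gives 0.8. Most of the albumin could be in the very compartment they have ruled out, and extra stacks only make that average more precise.

Why would any remain at the entrance? Probably because the ER goes on delivering it. So begin by waiting longer, at least 60 minutes, with cycloheximide to curb fresh synthesis. Choose a time when the ER has cleared and the Golgi is still visible.

Next, give yourself a third landmark, galactosyltransferase, for the trans-Golgi. Watch whether albumin draws level and then passes it, and look for broad profiles in single stacks.

A soluble cargo may still appear stalled, which makes immunogold electron microscopy especially valuable. Fix during the plateau, find the cis side with GM130, and count the tubulovesicular zone beyond the last cisterna as TGN. Tabulate gold percentages for each compartment across more than 15 stacks. A peak at either end reveals what the average concealed.

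Then ask the secreted molecules where they have been. Place a furin site between albumin and its tag, and blot cells and medium at successive times. Because furin is concentrated in the TGN, predominantly full-length protein inside and solely cleaved protein outside favours transit. Full-length protein outside might mean bypass, missed cleavage or broken cells. Some furin also lies beyond the Golgi, so conclude passage only when both kinds of microscopy concur with the blot.

This picture derives mostly from HeLa cells, and not every laboratory sees the same thing. Test it in your liver cells before relying on it.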